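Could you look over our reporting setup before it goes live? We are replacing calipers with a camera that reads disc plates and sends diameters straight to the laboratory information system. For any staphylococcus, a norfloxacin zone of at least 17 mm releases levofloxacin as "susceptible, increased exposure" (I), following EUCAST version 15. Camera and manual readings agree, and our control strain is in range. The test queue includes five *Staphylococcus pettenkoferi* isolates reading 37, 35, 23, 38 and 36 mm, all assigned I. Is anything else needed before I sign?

Yes. Hold the 23 mm result and add a rule for this species. *S. pettenkoferi* usually gives norfloxacin zones around 36 mm, so an isolate can lose over 10 mm, be levofloxacin resistant at 22–25 mm, and still pass. Accurate imaging and good controls cannot reveal a cutoff that suits the species poorly.

I would set it up this way.

1. Make the software wait for a species identification before releasing levofloxacin. Keep the existing rule for well-validated species such as *S. aureus*.
2. For *S. pettenkoferi*, have passing zones below about 30 mm leave levofloxacin pending and order a minimum inhibitory concentration (MIC).
3. Prompt staff to consider an MIC at any diameter if levofloxacin may be used for bloodstream or bone infection. Test isolates below 17 mm too when the drug is needed, since some resist norfloxacin alone.
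4. Report MICs above 1 mg/L as resistant, and those above 0.001 up to 1 mg/L as I. If testing is unavailable, issue "not determined" with the reason.
5. When the MIC and disc disagree, confirm by a second method, such as a gradient strip after broth microdilution. Sequencing gyrA and parC can add support. Let confirmed resistance overwrite the inferred result.

The evidence is thin, and 30 mm is an unvalidated trigger for testing, so never program it to report resistance. To check it, plot camera diameters against levofloxacin MICs for your stored *S. pettenkoferi*, using one isolate per patient. Look for points between 17 mm and the main cluster of large zones, and put the trigger near that cluster's lower edge. Divide the number of resistant isolates that passed by the number of all resistant isolates to estimate your miss rate, which will be imprecise if you have few.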